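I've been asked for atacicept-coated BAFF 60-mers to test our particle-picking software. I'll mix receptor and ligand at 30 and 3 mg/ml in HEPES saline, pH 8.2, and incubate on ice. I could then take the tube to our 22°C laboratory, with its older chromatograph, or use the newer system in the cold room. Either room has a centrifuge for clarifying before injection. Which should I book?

Both routes keep only what stays dissolved. Any such filter can eliminate the wanted material along with the rubbish. Sequencing has a version of this, in which rejecting reads from a second amplified gene removes most of the evidence for certain bacteria.

Here solubility decides what gets rejected, and this complex is known to precipitate almost completely on ice. The cold route would give me free receptor and next to nothing to pick, with a pellet I might mistake for permanent crosslinking.

That pellet redissolves at room temperature into intact, coated particles, though the reason is unknown. I'll book the older machine and try warming an aliquot first. Then I'll collect the cold precipitate, dissolve it in the same buffer at 22°C, and only afterwards clarify and inject. Column, buffer and fractions will all stay at room temperature until I stain the early peak.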